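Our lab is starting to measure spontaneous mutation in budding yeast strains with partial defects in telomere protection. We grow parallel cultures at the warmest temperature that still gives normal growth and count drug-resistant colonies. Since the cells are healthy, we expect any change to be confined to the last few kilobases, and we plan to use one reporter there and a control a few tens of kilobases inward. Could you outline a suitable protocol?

The most important change is to put the control more than 90 kb from either telomere. Growth tells you about the majority of cells, whereas most mutations may come from the few with very long stretches of single-stranded DNA. These can extend beyond 70 kb. If one surviving division in a hundred exposes a gene and makes it 300 times as mutable, its overall rate rises about fourfold.

1. Look for uncapping by imaging Ddc1 foci, however healthy the cultures appear.
2. Remove native CAN1 and reinsert it at roughly 30, 50, 70 and 120 kb in separate mutant and wild-type strains. As a first guess, anticipate sevenfold, fourfold, twofold and unchanged rates, respectively.
3. Propagate everything at 23°C. Use the semi-permissive temperature only for test cultures, and return to 23°C for selection.
4. Begin with a dozen cultures per strain, adding more to resolve a doubling or less. Obtain each rate μ by iterating μ = f/ln(Nμ), where f is mutant frequency and N is final cell count. Compare medians and their 95% confidence intervals.
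5. Link ADE2 to any reporter beyond the last essential gene. On low adenine, mutation gives white resistant colonies and arm loss gives red ones.
6. Test the mechanism. The extra mutations should depend on REV3. Ultraviolet light at about 45 J/m² should produce double mutants in linked reporters specifically in capping mutants, and sequencing should place the changes at pyrimidines on the strand that escapes resection.
7. Search the region for inverted repeats, which can rearrange once single-stranded. Pairs of around 300 bp can act across tens of kilobases, and close pairs need only about 75% identity.

The evidence for this gradient is limited to one allele on one arm, so recalibrate whenever allele, arm or temperature changes. Your map will show how far resection can reach in survivors, but it will not give the typical tract length.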